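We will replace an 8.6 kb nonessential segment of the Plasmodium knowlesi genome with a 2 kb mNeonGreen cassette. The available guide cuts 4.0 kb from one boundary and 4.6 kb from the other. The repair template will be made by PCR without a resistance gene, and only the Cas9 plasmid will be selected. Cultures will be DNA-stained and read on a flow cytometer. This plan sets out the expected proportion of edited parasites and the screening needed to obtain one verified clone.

The design will use the existing guide with 800 bp arms, giving a 3.6 kb donor assembled by successive nested fusions. We expect around half of the survivors to be edited. Arms of 400 bp could reduce that severalfold at these distances, so arm length takes priority over a second guide.

Assuming that editing collapses a few kilobases from the break would commit us to hundreds of unnecessary clones. The decline is gradual in this species, probably because the absence of canonical end joining eliminates most cut parasites that fail to use the donor.

The primary outcome, p, will be the green proportion of infected cells once parasitaemia reaches 1%, anticipated after two to three weeks. Early readings will be excluded because free donor can contribute fluorescence. Our forecast has a narrow evidence base, and the measured value will replace it.

We will genotype at least ln(0.05)/ln(1 − p) clones for a 95% chance of success, taking ten if p is near 0.5. Acceptance requires both junction products and a negative PCR for the removed segment.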